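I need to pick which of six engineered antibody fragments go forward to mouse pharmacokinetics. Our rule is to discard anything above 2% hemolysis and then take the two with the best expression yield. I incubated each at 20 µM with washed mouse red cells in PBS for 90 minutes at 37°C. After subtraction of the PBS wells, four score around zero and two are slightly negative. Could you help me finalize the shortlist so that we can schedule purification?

Repeat the hemolysis screen before ranking by yield. Washed cells can lyse in plain PBS, and added protein can protect them, as your negative scores suggest. A fragment scoring zero could therefore exceed your limit.

Run the fragments alongside 20 µM bovine serum albumin (BSA) in the same buffer, adding a mass-matched control if sizes differ greatly. Include full-lysis wells, and report PBS separately. Rescore the absorbances as 100 × (A_fragment − A_BSA) / (A_full − A_BSA). Confirm small positives with a dose series and another inert protein, then apply your selection rule.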